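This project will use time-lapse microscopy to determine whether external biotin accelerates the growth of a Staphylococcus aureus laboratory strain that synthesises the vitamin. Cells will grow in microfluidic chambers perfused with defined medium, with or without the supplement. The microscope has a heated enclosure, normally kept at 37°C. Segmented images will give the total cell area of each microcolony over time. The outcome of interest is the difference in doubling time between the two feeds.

The primary comparison will be made at 30°C, with further comparisons at 37°C and above the optimum. Imaging only at the usual setting could miss the effect, because biotin synthesis need not limit growth at the optimum even when it does in cooler conditions. Precise imaging cannot recover a difference that is absent at the chosen temperature.

Feeds will contain either no biotin or 4 nM, prepared from medium depleted with streptavidin. Cells will be washed before loading. A synthesis mutant should sustain growth only in the supplemented feed.

For each microcolony, we will regress ln(total cell area) on time during exponential expansion and calculate doubling time as ln2/slope. Recordings will last long enough to fit the slower condition. Estimates will be averaged within each independent run, and the biotin effect will be reported separately for each temperature, with the medium stated.

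Because laboratories have obtained mixed results, we will check the temperature dependence in these chambers through repeat runs. Any null result will apply only to the conditions tested.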